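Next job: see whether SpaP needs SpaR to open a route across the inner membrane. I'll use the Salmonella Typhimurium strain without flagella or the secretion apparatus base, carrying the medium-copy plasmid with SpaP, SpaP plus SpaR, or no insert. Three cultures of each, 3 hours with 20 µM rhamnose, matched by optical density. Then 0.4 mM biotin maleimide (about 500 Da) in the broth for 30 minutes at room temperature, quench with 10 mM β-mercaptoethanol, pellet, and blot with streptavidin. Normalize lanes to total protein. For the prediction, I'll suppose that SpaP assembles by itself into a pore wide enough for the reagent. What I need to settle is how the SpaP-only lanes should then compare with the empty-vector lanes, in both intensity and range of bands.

Let's follow the reagent inward. At about 500 Da, it is small enough to pass through outer membrane porins, but it crosses an intact inner membrane poorly. In the periplasm it finds few targets, because most cysteines there are in disulfides. The cytoplasm holds a great many proteins with reduced cysteines. Opening a route should therefore change both how much gets labelled and which proteins do.

Could background erase that contrast? Biotin maleimides aren't perfectly impermeant, so 30 minutes at 0.4 mM may give some cytoplasmic labelling in empty-vector cells. Streptavidin will also detect the naturally biotinylated carrier protein near 20 kDa in every lane. But passive leakage would have to label most available cysteines to hide a pore, which is unlikely at room temperature. The 25-fold excess of mercaptoethanol stops labelling before we lyse the cells.

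Could the reagent be used up first? Broth thiols and cytoplasmic glutathione both compete for it. However, ordinary autoclaved broth has little reduced thiol, and the cells occupy roughly a thousandth of the culture volume. Even 10 mM internal glutathione would then amount to only about 0.01 mM across the tube, far below our supply.

We should also consider that overproducing a membrane protein can make cells leaky, and an open pore can itself slow growth. That limits how firmly a positive blot proves a defined channel, but it doesn't reverse the prediction under our assumption.

So the SpaP-only lanes should be clearly darker than the empty-vector lanes at equal protein loading, with many additional bands across a broad molecular weight range, reflecting cytoplasmic proteins. Empty vector should show the endogenous biotin band and a weaker, sparser background. SpaP alone should look broadly like SpaP plus SpaR, though not necessarily equally intense, indicating that SpaR isn't required to open the route.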